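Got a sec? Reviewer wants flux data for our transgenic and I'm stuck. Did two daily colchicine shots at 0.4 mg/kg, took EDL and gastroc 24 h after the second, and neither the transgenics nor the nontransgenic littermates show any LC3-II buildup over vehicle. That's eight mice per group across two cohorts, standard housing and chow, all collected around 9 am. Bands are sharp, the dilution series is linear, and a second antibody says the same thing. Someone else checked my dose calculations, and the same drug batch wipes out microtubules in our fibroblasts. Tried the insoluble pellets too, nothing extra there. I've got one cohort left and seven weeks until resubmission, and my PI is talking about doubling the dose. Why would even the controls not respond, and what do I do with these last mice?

My best bet is that basal flux is too low to see. At 9 am, mice have just spent the night eating, which suppresses muscle autophagy and leaves colchicine little to trap. Your regimen usually works in fed mice, but not in every lab, and the reason isn't established, so test this first. Next is inadequate exposure in muscle, which your fibroblasts can't rule out. Don't double the dose, since even 0.6 mg/kg can be lethal and it won't fix low flux.

Hold the last cohort and spend two weeks on spare wild types: fed or fasted, with vehicle or colchicine, three or four per group. Keep your dose, given intraperitoneally, and fast for the final 24 hours of treatment to induce autophagy while clearance is blocked, using clean cages with water. Get explicit approval and monitor closely. Keep the fast as short as works, since 48 hours can cost about 20% of body weight. Blot for LC3, p62 (which fasting alone can raise) and phospho-S6, which should fall with fasting.

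If colchicine works only in fasted mice, run the cohort fasted, with vehicle and colchicine in each genotype, and report it as fasting-induced flux.

If it fails in both states, suspect the block. Incubate one EDL, tendons intact, in oxygenated, amino acid-free Krebs buffer with about 200 nM bafilomycin for two to three hours, using the other leg as its vehicle control. That bypasses delivery and gives you flux from every mouse, so try it on the pilot's vehicle animals too.

Commit the cohort by week four, using whichever method worked, and report basal flux from the existing data as unresolved, not equal between genotypes.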